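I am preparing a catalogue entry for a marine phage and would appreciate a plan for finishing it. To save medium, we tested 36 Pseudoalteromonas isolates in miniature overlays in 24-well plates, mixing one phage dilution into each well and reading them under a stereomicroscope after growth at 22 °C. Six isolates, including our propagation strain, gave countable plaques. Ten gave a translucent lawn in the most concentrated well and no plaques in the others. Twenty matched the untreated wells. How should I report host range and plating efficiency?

You have six demonstrated hosts and ten open cases. Even under a microscope, a plaque appears only if successive infections spread before the lawn stops growing. Translucence could mean limited replication, or it could mean lysis from without, abortive infection, or enzymes or bacteriocins in the lysate. Excluding all ten risks understating the range, while including them risks overstating it. A change in titre in broth is the measurement you are missing.

1. Label the existing results as plaques, thinning only, or no effect. For countable wells alone, calculate plating efficiency as titre on the isolate divided by titre on the propagation strain.
2. Grow the ten isolates separately to exponential phase in marine broth. Add about 0.1 PFU per cell and measure the starting titre. This small dose limits lysis from without and makes progeny easier to detect.
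3. Prepare three controls. Phage in sterile broth tracks stability, phage with the propagation strain confirms that amplification works, and each isolate alone reveals resident phages.
4. Shake everything at 22 °C for 24 hours.
5. Spin or filter out the cells, then titrate on the propagation strain. Plating on the test isolate would hide the progeny again.
6. Calculate log10(final titre / starting titre) from at least two independent experiments, each in duplicate. Require a reproducible increase greater than titration error and any change in sterile broth, and repeat marginal cases.
7. List positives in the host range as "amplified in broth without forming plaques". Describe the others as "no amplification detected under these conditions".

Your six plaque formers need no follow-up. Whether it would uncover hosts among the twenty unaffected isolates is unknown, though you could include a few to check. If the entry must go in first, give the ten as undetermined. Any claim that the phage suppresses their growth would need separate killing curves.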